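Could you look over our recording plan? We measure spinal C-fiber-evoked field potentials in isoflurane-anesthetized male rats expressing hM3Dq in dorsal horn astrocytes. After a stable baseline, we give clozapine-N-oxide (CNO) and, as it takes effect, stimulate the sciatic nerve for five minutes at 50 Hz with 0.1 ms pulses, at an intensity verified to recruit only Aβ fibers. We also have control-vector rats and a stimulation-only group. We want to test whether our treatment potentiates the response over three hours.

Your plan can go ahead as written. Trouble arises when spinal astrocytes are activated in an anesthetized animal that receives no low-threshold input, because C-fiber synapses then tend to weaken. Your sciatic train supplies that input during activation, so testing for potentiation under anesthesia is reasonable.

Hold anesthetic depth, body temperature and test-pulse intensity steady throughout. Give control-vector rats the same CNO and train, and give the stimulation-only group vehicle with the train. Measure the C-fiber component in a fixed latency window, then express each value as 100 times the response divided by that rat's mean baseline response.

Choose a late analysis window beforehand, such as the final half hour, and obtain one average per rat. Compare the hM3Dq group receiving both treatments with each control group, reporting differences and confidence intervals. Confirm receptor expression afterward.

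A sustained rise beyond both controls, with no change from stimulation alone, can be read in the usual way, as potentiation produced by astrocyte activation paired with Aβ input.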